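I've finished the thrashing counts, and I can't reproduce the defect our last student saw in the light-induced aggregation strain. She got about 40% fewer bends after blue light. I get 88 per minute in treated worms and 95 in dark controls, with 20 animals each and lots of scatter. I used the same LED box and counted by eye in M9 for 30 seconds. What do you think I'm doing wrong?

You may be doing nothing wrong, but my best bet is that your worms have fewer aggregates at scoring than hers did. A 40% drop would mean about 57 bends per minute, which 20 animals should normally reveal, so more counting is unlikely to restore it.

The quickest check is to image about ten treated and ten dark worms straight after illumination, then again after your usual delay before counting. Avoid blue excitation, which can itself induce clusters.

- If puncta form and then fade, the worms may be recovering before you score them, though damage can outlast the puncta. Light-induced clusters can disperse within minutes to hours, and if your strain is TDP-43::Cry2olig, even immobile inclusions may be gone after a night in the dark. That may not hold for every strain, so until you've timed yours, stagger the plates and count within ten minutes of lights off.
- If expression is good but puncta are scarce, suspect the light dose. Measure power at agar level and match her pulse schedule, distance and plate orientation, since the same box can deliver quite different doses.
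- If fluorescence is weak or patchy, the transgene may be silenced or, if it's an array, mosaic. Thaw her stock and grow it for about three generations without starvation.
- If both groups have puncta, room light may be activating your controls. Keep them in foil and handle them under red light.
- If only treated worms have lasting puncta, look at the assay. Match her worm age and temperature, allow one minute to settle in M9, and check whether she counted each side or a full cycle as one bend.

For the next run, film about 30 synchronized animals per group on each of three days, then score blind in slow motion or with wrMTrck. Fast thrashing is easy to undercount by eye, which shrinks differences and adds scatter. Include illuminated worms without the transgene, and check the agar temperature.

If aggregation is strong in fresh stock and the difference is still small, rescore her videos if any exist. Her effect could have included heating or unblinded scoring, and yours may be the better estimate.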